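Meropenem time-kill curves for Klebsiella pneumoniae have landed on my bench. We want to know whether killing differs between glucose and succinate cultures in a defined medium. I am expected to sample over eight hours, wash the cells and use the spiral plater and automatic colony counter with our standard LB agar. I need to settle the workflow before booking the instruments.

The comparison assumes that survivors from both media form colonies equally well. That fails for ampicillin in a uropathogenic E. coli strain: LB undercounts its M9-glucose survivors around 50-fold, while counting them properly when 80 g/L α-methylglucoside is included. I do not know whether Klebsiella and meropenem have a similar problem, so a pilot is justified.

For each carbon source, I will divide washed samples, untreated and treated, between the plater and a most probable number assay. That means three serial dilutions in 48-well plates, 50 µL into 450 µL of the matching medium without meropenem. I will limit evaporation, wait several hours plus about 28 doublings and convert the positive wells with an MPN table.

Untreated counts must be reconciled first. Treated counts within about fivefold in both media would make a large undercount unlikely, and I would keep the plater. Borderline gaps get more wells. A liquid count about tenfold or more higher in either medium, confirmed with independent cultures, moves both curves to MPN.

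I am booking the paired pilot first.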